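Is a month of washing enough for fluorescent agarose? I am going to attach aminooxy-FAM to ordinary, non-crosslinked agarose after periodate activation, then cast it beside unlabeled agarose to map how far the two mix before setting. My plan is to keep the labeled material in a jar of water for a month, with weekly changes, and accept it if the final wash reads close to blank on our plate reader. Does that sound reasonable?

Your acceptance test can pass a bad batch. A solid that releases dye slowly gives a faint wash while still holding plenty. With FAM-labeled agarose, something like a fifth of the signal can remain mobile after three weeks of occasional water changes, though that figure rests on little evidence. Free dye crossing your interface would look like mixing.

Measure fluorescence recovery after photobleaching instead. Put your working buffer over a recast 1.5% gel and bleach three spots, each 10 µm wide and roughly 100 µm above the coverslip. Track all three for 500 seconds, extending one to as long as two hours. You want a strong bleach that persists, alongside recovery in a free-dye-spiked gel imaged identically.

If your spots refill, dissolve the rinsed agarose in DMSO (20 mL per 150 mg, for 90 minutes) and precipitate it with acetone. Rinse with acetone, soak overnight in 200 mL more, rinse with water and acetone, and dry for two days in the dark. Frequent, stirred, mildly alkaline washes might also suffice. Retest, and adopt the simplest wash that passes.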